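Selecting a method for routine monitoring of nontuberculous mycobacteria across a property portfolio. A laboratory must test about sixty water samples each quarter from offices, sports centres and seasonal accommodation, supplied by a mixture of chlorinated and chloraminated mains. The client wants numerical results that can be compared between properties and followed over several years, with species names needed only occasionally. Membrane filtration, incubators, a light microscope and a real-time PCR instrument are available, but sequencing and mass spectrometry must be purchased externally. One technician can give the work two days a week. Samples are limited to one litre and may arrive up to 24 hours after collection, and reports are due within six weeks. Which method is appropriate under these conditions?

Membrane filtration culture on a selective medium such as NTM Elite agar is the best fit. It gives counts and isolates, avoids variable decontamination losses, and suits one technician at about ten samples a fortnight.

1. Collect one litre with thiosulfate, which neutralises both disinfectants. Standardise outlets and flushing, and record temperature, residual and occupancy.
2. Transport chilled and filter on arrival, scheduling deliveries for the technician's days.
3. Filter 1, 10, 100 and 500 mL through 0.45 µm membranes, adding sterile buffer to small volumes. The best detection limit is 2 CFU/L.
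4. Incubate bagged plates at 30 °C for 28 days, reading weekly, with a blank and positive control per batch.
5. Confirm each colony type in every sample by acid-fast staining or genus PCR and report confirmed CFU/L, noting that very slow growers may be missed.
6. Freeze representatives for external identification when needed.

Add plates at 36 °C if hot water or M. avium is a priority. If the selective agar is unavailable, cetylpyridinium chloride treatment with Middlebrook 7H11 works in low-background water, with lower recovery. In stagnant water, as in seasonal accommodation, other organisms can survive treatment and dominate those plates, so unconfirmed counts can misrank properties. Heterotrophic counts help flag such samples. Direct qPCR is better for urgent screening, but it also detects dead cells, which confounds comparisons between disinfectant regimes.

Pilot the method on both water types, including stagnant outlets, and then fix it, because changing medium or incubation later will break the trend.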